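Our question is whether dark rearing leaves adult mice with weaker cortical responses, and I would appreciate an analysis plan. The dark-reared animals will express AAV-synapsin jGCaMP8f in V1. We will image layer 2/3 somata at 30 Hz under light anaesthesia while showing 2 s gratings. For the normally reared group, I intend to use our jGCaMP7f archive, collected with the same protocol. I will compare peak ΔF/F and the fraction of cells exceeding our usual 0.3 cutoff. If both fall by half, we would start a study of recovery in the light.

You need normally reared mice expressing 8f. In this preparation at 30 Hz, 8f gives smaller grating-evoked peaks than 7f, despite its larger single-spike response. Expect roughly 0.4 times the 7f value at the 75th percentile across all cells. Your planned comparison would therefore show a large deficit even if dark rearing did nothing.

1. Inject age-matched, normally reared controls with the same 8f virus. Image them alongside the dark-reared mice, with identical gratings, anaesthesia and frame rate. This step matters most.

2. Process both groups and the archive with the same baseline definition, neuropil correction and cell inclusion rules, since each affects ΔF/F.

3. Take each cell's peak ΔF/F at its preferred grating. Calculate the summary your archive uses, such as the 75th percentile across all cells, for each mouse. Include unresponsive cells in both groups, so that you summarize comparable populations.

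4. Compare the 8f controls with the archive. Expect the new controls to be much lower. If you want the old data on the same plot, the first thing to try is multiplying them by the ratio of the 8f control summary to the 7f summary, both measured with this stimulus and frame rate.

5. Drop the 0.3 cutoff, which would discard real 8f responses. Call a cell responsive when a one-way ANOVA at P < 0.01 shows increased fluorescence during stimulation. By that test, 8f and 7f give similar responsive fractions despite their different amplitudes.

6. Compare the amplitude summary and responsive fraction between the two 8f groups, treating each mouse as one replicate.

Start the recovery study only if the dark-reared mice fall below the normally reared 8f controls. If they match those controls, report no detectable effect of rearing, however far below the archive they lie.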